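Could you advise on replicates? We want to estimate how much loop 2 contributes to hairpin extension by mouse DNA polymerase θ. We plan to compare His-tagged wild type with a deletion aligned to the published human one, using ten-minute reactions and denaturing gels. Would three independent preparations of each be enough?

Before counting preparations, consider that one borrowed cut carries your whole estimate. Neighbouring parts of a protein can do different jobs, and removing them together charges both losses to the part you meant to study. In the protein TDP43, replacing aromatic residues wholesale stops droplet formation and impairs RNA splicing, yet a narrower change stops droplets and largely spares splicing.

Your cut may likewise take a substrate contact along with the loop, and replicates would only make the overestimate more precise. In fish polymerase θ, the equivalent deletion ends on a primer-binding arginine, and restoring that residue alone rescues hairpin extension. Suspect the same in mouse.

Map both endpoints onto a DNA-bound structure. Then add an interior deletion that keeps every contact, the published deletion with the arginine restored, and an arginine-to-alanine change in the intact protein. Titrate all five enzymes over a thousandfold range. If only the published deletion and point mutant fail, blame the hinge. Spend your three preparations on this set, and estimate the loop's contribution from the interior deletion.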